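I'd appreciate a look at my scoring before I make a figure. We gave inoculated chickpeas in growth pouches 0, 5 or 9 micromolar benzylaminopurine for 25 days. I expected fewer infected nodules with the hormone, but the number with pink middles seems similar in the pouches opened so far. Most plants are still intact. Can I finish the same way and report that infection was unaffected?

Not yet, because a decline could be hidden. This hormone can give chickpea rhizobia-free pseudonodules with pink middles and even peripheral vascular bundles. Count all structures on the remaining plants, then section a random sample from each, pink ones included. Stain with 0.05% toluidine blue at pH 4.4 and accept only those whose large central cells have dark purple contents. Plot each plant's total multiplied by its infected fraction. The evidence on this colouring is sparse, so compare against equally old, uninoculated plants given your doses.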